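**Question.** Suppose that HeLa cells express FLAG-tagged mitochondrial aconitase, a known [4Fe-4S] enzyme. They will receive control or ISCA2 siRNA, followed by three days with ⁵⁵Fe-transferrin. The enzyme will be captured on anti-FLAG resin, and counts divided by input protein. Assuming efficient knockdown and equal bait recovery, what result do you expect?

**Model answer.** Disabling a shared pathway can disturb the process that generates a signal. In yeast, for example, DTT stimulates recycling of the endoplasmic reticulum but probably hinders the tag cleavage used to score it.

The corresponding danger here requires altered iron supply. Cells lacking a core assembly factor such as ISCU2 import extra iron, which probably aggregates and can raise counts in pull-downs of large complexes. Laboratories differ on this, so users of that knockdown should check lysate and control-resin counts, and preferably deplete the ligating subunits instead.

ISCA2, however, acts late, and its depletion avoids iron overload. Aconitase needs it to acquire its cluster, so counts should fall toward background. Run the comparison as planned, and read the drop as reduced cluster loading.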